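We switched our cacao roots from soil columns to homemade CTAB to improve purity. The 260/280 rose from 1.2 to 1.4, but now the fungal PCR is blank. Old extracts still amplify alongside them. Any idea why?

My best bet is that the CTAB extracts carry PCR inhibitors that the soil columns removed. Cacao roots are rich in polyphenols and mucilage, which co-precipitate with DNA, and leftover CTAB or ethanol also inhibits. The other possibility is too little fungal DNA, through a lost pellet, gentler lysis without bead-beating, or overdilution from an inflated absorbance reading.

I'd go back to the columns and judge extracts by a trial PCR. A ratio of 1.2 can be fine for endpoint PCR of a short, multicopy target, because not everything that absorbs UV inhibits polymerase at working dilution. Validate separately for qPCR or community sequencing. If you need higher purity, try predigesting with proteinase K and mercaptoethanol before the kit.

To salvage the CTAB extracts, test one neat, at 1:10 and at 1:100, alongside a working old extract with and without neat new extract added. If dilution restores the band or the mixture fails, it's inhibition. If the mixture works and the dilutions stay blank, check yield by fluorometer or gel, since phenolics inflate absorbance readings.

For inhibition, use the working dilution with about 0.4 µg/µL BSA, or try your kit's inhibitor removal and column steps. If you keep CTAB, use about 50 mg of root, with 2% PVP, 1.4 M NaCl and fresh 1 to 2% mercaptoethanol in the buffer. PVP alone may not be enough, so test a few samples first. Extract twice with chloroform and wash twice with 70% ethanol. A sorbitol prewash helps with slimy samples. For low yield, bead-beat thoroughly and precipitate with glycogen.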